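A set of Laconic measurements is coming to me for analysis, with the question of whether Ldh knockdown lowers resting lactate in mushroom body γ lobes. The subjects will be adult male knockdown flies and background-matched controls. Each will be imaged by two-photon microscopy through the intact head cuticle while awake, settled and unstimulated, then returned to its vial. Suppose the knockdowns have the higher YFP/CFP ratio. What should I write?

First I need the direction. Laconic loses FRET when it binds lactate, so the higher YFP/CFP would mean less lactate in the knockdowns.

Then there is the word "resting." That word causes trouble when the ratios come from dissected, briefly cold-fixed brains. Such brains do separate these genotypes, and they are the default for a simple comparison. But the neurons might be maintaining a resting lactate pool, or they might be making lactate during dissection and early fixation, so those data support only a relative difference in fixed tissue.

My flies will be alive, intact and unstimulated when measured. Nothing is dissected or fixed, so neither process can contribute, whichever account of the fixed signal is right. This is the kind of measurement that a claim about resting levels calls for.

I'll do the ordinary analysis, averaging corrected YFP/CFP over the γ lobes to get one value per fly and comparing the genotypes. With the higher ratio in the knockdowns, I'll write that Ldh knockdown lowers resting lactate in the γ lobes.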